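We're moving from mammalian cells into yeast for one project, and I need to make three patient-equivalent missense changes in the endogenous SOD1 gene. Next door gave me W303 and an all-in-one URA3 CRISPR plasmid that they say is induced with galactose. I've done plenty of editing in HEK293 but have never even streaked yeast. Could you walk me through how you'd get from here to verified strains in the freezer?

I'd co-transform the guide plasmid with a short donor for each mutation, induce, genotype, and then remove the plasmid. Allow three to four weeks. Yeast strongly favours homologous repair, so unrepaired cuts mostly kill rather than leave indels.

- Get the plasmid map and cloning protocol, and confirm that your W303 is haploid and cannot grow without uracil. Streak on YPD at 30 °C for two days and freeze the parent. Pink colonies are normal for ade2 strains, and extra adenine helps.
- Align human and yeast SOD1, remembering that traditional patient numbering omits the first methionine. Choose guides cutting within about 10 bp of each codon. Order complementary 90-mers carrying the mutation and a silent PAM or seed change, ideally creating a restriction site.
- Transform log-phase cells by the lithium acetate, PEG and carrier DNA method, using 500 ng plasmid and 1 to 2 µg annealed donor, with 30 to 40 minutes at 42 °C. Include no-DNA and no-donor controls.
- Plate half on 2% galactose lacking uracil and half on the glucose equivalent, which checks transformation. Allow three to five days. Galactose should give far fewer colonies without donor.
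- Pick about twelve per mutation, across the range of sizes. If the map shows separate GAL1 promoters for the nuclease and guide, take mostly small ones, because the promoters can recombine and give large unedited colonies, even on the no-donor plate. Restreak on glucose, colony PCR with primers outside the donor, and sequence the whole gene in candidates.
- Grow positives overnight in YPD, plate on 5-FOA to select plasmid loss, and confirm uracil dependence. Recheck the sequence and freeze two or three independent clones in 15% glycerol at −80 °C.

If editing is poor, try another guide or a constitutive Cas9 plasmid. If no PAM is close, use a longer synthetic donor with silent changes between the cut and the mutation.

Make a control with only the silent changes, too. Severe sod1 mutants grow poorly in air, need lysine and methionine, and acquire suppressors readily, so include both amino acids, keep the slow growers and freeze early.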